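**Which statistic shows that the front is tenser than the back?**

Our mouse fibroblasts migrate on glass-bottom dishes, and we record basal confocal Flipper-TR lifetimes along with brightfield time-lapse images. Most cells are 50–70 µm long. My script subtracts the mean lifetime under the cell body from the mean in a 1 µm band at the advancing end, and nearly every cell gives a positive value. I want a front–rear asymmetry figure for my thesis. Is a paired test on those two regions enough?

**Accepted answer**

Subtracting the interior from a narrow edge band is common, but it gives positive values even in cells with no asymmetry. Basal images on glass have a high-lifetime border, 1–2 µm wide, that also lines retracting and actin-arrested edges. It probably arises because free membrane, about 0.25 ns higher than attached membrane, enters the section at the outline. That rivals the whole protrusion-driven signal of about 0.2 ns, and no significance test can separate them.

Use a reference that carries the same border. Assign front and rear from edge movement in your time-lapse, since the long axis can mislead. Draw matched regions reaching 10 µm inward at both ends, with similar proportions of border pixels. Then compute Δτ = mean front lifetime − mean rear lifetime for each cell, and test those values against zero.

Cancellation is only approximate, because thin lamellipodia may mix both membranes further in. As a check, plot lifetime against distance from each edge. The front should decline almost linearly over 10 µm or more, while the rear should settle within a few micrometres.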